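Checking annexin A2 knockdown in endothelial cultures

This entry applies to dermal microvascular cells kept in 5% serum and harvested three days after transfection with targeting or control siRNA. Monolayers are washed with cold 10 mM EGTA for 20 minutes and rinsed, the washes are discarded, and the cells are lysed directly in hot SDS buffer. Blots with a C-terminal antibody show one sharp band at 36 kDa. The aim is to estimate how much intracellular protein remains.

Annexin A2 displayed outside cells in serum can be clipped to about 33 kDa by both plasmin and a chymotrypsin-like activity. Preserving that pool calls for chymostatin together with α2-antiplasmin during culture. Here the surface pool leaves with the discarded washes. The protein being measured was inside the cells, beyond the reach of those enzymes, so ordinary densitometry is appropriate.

1. Keep the culture medium unchanged, because extracellular inhibitors would add a variable without protecting the pool of interest.
2. Heat the lysates promptly and fully, so that cellular proteases have little time to act.
3. Load equal protein amounts beside a dilution series of control lysate, which establishes the range where signal tracks quantity.
4. Measure the 36 kDa band, subtract background, and divide by the lane's total-protein stain to correct for loading and transfer.
5. Calculate percent remaining as 100 × normalized knockdown signal ÷ normalized control signal. The single sharp band needs no correction for fragments.
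6. Repeat with independent transfections, since efficiency varies, and report the result as intracellular annexin A2.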